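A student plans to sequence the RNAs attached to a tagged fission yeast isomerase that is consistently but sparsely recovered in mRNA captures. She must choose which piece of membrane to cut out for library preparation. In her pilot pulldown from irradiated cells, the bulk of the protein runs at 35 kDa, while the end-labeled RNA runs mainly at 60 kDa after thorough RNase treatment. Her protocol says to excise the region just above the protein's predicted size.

**1. Why might the prescribed slice miss the targets?**

A weakly captured protein may bind through a minor form that runs far from the bulk. If that form sits at 60 kDa, she would throw its RNA away. Evidence for this pattern is limited, so she must test it.

**2. How should she choose her slices?**

She should probe the imaged membrane for the tag, include long exposures and align all the bands. A candidate has UV-dependent label over a tag-reactive species, with both absent from untagged cells. She should score each species as background-subtracted radioactivity divided by its own unsaturated tag signal, and excise candidates separately. Unmatched label could yield a partner's targets. The main band merits its own slice too, since poor end labeling can conceal bound RNA.

**3. When can she attribute the reads to a cellular subpopulation?**

She must first exclude cleavage after lysis, particularly for faster bands, by testing lysate incubation, protease inhibitors or a tag at the opposite end. Seeing the species without UV does not establish that it existed in cells.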